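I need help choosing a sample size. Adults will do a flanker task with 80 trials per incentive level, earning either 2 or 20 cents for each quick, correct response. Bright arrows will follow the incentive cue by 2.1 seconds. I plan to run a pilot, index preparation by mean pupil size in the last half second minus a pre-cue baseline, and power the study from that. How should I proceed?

Before counting people, consider that your outcome is the height of a delayed response, taken soon after its likely cause begins. Little difference has built up by then, while a remote reference point probably contributes noise.

With arrows arriving on schedule, effort appears to come late, and the pupil follows later still. Your pilot could yield an effect near zero despite real preparation, leading you to recruit far too many people or abandon the study.

Base the calculation on dilation slope, which can reveal a reward effect that mean size misses. The usual fit spans about −700 to +300 ms around the target, but end yours near +200 ms because bright arrows could trigger constriction. Fix the start from the pilot's grand average. Then calculate each person's slope difference between incentives, and use its variability, with a conservative expected effect, to set your sample size.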